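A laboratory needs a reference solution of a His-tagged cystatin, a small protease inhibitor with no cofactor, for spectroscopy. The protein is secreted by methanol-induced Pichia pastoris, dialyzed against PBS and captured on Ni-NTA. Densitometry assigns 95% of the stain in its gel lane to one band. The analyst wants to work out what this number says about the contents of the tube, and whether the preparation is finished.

The usual approach equates band share with purity, but that fraction counts only stained proteins. Pichia medium also contains a yellow pigment that can bind the product, so absorbance has two terms:

A = path length × (ε_protein × c_protein + ε_pigment × c_pigment).

Between 350 and 500 nm, the protein term is essentially zero. A broad peak near 400 nm therefore exposes what the gel omits.

Bound pigment travels with the protein, probably held by several kinds of interaction, which would explain why salt and imidazole leave it behind. It follows that we should anchor the protein, detach the pigment, and then remove whatever detached it. The reagent cannot be deduced: lauryldimethylamine N-oxide (LDAO) works, while Triton X-100 does not.

In 20 mM Tris, 150 mM NaCl, pH 8.0, apply 20 column volumes with 20 mM imidazole, **20 with 1% LDAO, and 30 with no additive**. Elute with 300 mM imidazole.

Support is limited to nanobodies, so first compare treated and untreated cystatin for recovery, activity and spectra at equal concentration.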